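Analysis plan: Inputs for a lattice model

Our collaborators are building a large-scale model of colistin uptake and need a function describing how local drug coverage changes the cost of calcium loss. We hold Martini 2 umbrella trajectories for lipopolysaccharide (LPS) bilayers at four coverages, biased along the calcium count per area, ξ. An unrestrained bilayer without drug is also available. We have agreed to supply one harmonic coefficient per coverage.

Mobility screening will precede fitting. Low calcium can turn the Martini 2 headgroup layer glassy, water included, and higher coverage triggers this closer to the resting density. Fitting every converged window could therefore hand our collaborators a coverage dependence pointing the wrong way.

For all windows, we will use matching time spans to produce averaged in-plane maps of calcium, LPS core and interfacial water, and to compute each lipid A phosphate's fluctuation, √⟨|x − ⟨x⟩|²⟩, from its position x. Each coverage's onset will be the ξ where maps become spotted, particularly for water, and mean fluctuation sinks below the unrestrained reference. We will repeat this for early and late segments.

We will fit F = k(ξ − ξ₀)² + c around each minimum ξ₀, within a range mobile at all four coverages. If that is impossible, or k grows alongside freezing, we will withhold the coefficients and explain the ambiguity. This restriction is not an established correction, so values remain provisional until similarly screened atomistic simulations, with and without drug, support the direction.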